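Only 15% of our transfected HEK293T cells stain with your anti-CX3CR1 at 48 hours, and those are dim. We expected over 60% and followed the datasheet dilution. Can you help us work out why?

My best bet is poor transfection or weak surface expression, although weak staining can look identical. To separate them, stain your transfectants alongside mock cells and a positive control, such as fresh PBMCs for human CX3CR1, where NK cells and CD16-positive monocytes should be bright. First confirm that the antibody matches your construct's species and is validated for flow cytometry.

If the PBMCs stain well, repeat the transfection with a GFP plasmid as 10% of the DNA. Few green cells means poor delivery, so use low-passage cells at about 70% confluence, with roughly 2 µg of endotoxin-free DNA and 6 µg of PEI per well of a six-well plate.

Plenty of green cells with little staining points to harvesting or the construct. Trypsin can damage surface epitopes, so lift with 2 mM EDTA in PBS and stain unfixed, with a viability dye. Sequence the insert and check for an N-terminal tag, which can obstruct binding. Strong staining only after permeabilization suggests intracellular retention, so try less DNA and a 24-hour harvest.

If the PBMCs are dim too, titrate from a quarter to four times the datasheet concentration, for 30 minutes at 4°C. If that fails, request a replacement, quoting the lot number and control results, or try another clone on PE or APC.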